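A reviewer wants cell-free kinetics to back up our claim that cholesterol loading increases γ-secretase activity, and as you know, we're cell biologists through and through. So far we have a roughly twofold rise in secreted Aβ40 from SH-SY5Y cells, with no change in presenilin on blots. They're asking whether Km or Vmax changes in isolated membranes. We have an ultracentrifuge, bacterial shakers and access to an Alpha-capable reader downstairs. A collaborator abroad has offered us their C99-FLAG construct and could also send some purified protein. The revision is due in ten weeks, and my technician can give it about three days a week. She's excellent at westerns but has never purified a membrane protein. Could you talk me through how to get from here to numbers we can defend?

Request the construct and protocol now, and purify C99 immediately before each run. Frozen C99 can stay active at saturation yet give erratic Alpha signals at low substrate, probably through aggregation, undermining Km. Safe storage times are uncertain, so use shipped protein for setup.

Give your technician weeks 1 to 3 to learn the purification. Meanwhile, prepare three independent pairs of control and loaded membranes, pelleting postnuclear supernatants at 100,000 g for an hour. Measure their cholesterol and blot for presenilin. Avoid full solubilisation, which could erase the cholesterol effect.

Use weeks 4 and 5 to establish linear conditions at 37 °C in 0.25% CHAPSO, using an Aβ40 AlphaLISA kit. Check that low-substrate reactions dilute proportionally, since standards miss the artifact. If purification stalls, use shipped protein only if it passes this test. By week 8, run each pair together at eight C99 concentrations, roughly 0.04 to 5 µM, with inhibitor blanks and standards matched for matrix and C99.

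Fit Michaelis-Menten curves and report paired changes in apparent Km and Vmax with confidence intervals. If neither shifts, soften the claim, since cholesterol may act through trafficking or β-cleavage.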